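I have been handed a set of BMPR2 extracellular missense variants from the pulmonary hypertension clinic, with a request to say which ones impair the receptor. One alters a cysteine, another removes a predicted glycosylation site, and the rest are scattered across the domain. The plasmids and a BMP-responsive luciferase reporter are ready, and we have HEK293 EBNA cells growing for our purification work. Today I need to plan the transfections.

Choosing the cells matters most. I will use pulmonary endothelial cells and confirm in liver-derived HepG2 cells. Our EBNA line could show normal signalling and surface expression for a faulty receptor, possibly by folding it better, so anything that passes there would need retesting anyway.

Next I will flag the cysteine, glycosylation-site and buried substitutions as folding risks. Each host gets wild type, empty vector, benign variants, a binding-defective variant and, if I can find one, a mild folding mutant. The binding control should fail everywhere, so it says nothing about masking. If the folding control looks normal in a host, I cannot make normal calls there.

I need a clear wild-type signal before testing patient variants. Full-length BMPR2 may express too weakly, so I will try the short form without the cytoplasmic tail, remembering that it cannot assess tail variants. It signals without added ligand, probably through BMPs from serum or the cells. I will therefore titrate DNA below saturation, serum-starve and keep unstimulated wells.

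After dividing each reading by a co-transfected control reporter, I will calculate (variant − empty vector)/(wild type − empty vector) within each host. Constructs, readout and timing must match, or I could mistake an assay difference for a cell difference. I will stain for surface receptor in every host too.

Each host's benign and pathogenic controls will set its cutoff. Passing in both endothelial and HepG2 cells earns a normal call, and failing in both means damaging, whatever EBNA cells say. Anything else goes down as host-dependent or indeterminate, and I will follow up disagreements by comparing surface-to-total ratios and glycan maturation.

The evidence for masking is slim, and the folding explanation is untested. A matched EBNA plate will let me look for the effect myself.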